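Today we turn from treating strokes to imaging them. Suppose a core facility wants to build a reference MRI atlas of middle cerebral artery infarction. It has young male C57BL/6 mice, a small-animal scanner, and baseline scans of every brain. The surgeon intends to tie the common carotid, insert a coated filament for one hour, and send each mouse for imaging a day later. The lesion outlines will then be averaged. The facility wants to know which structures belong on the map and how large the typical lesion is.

An atlas made that way would probably credit the middle cerebral artery with tissue belonging to another vessel. In about one of every two C57BL/6 mice, the posterior cerebral artery has no basilar supply and draws on the carotid. Tie the carotid, even briefly, and many of those animals can lose hippocampus and thalamus too. Their lesions are about twice as large, so your average blends two different strokes.

Remember three things, and use them together. The common carotid stays open to feed the posterior artery. The coating is short, so that it does not plug that artery's origin. And the pterygopalatine artery is tied temporarily, because its collateral flow would weaken the ischemia.

Now picture the anesthetized mouse. You pass a suture round the tip of the hyoid, where the stylohyoid attaches, and ease it rostrally. You tie and divide the occipital artery, then pull the posterior belly of the digastric laterally, which reveals the pterygopalatine artery and helps spare the nerves. You divide the external carotid between two distal ligatures and place a releasable tie on the pterygopalatine.

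Next, holding back bleeding with suture tension on the external carotid stump, you insert a filament coated over 1.5 mm. A diameter of 0.23 mm suits a 20–26 g mouse. When Doppler flow plunges, you fix the filament at the stump, leaving the common and internal carotids unobstructed by clips or ties. You want a drop exceeding 80%; failing that, check the filament and the pterygopalatine tie. Sixty minutes later, you withdraw, seal the stump, and release that tie.

To correct for swelling, subtract surviving ipsilateral volume from contralateral hemisphere volume, divide by the contralateral volume, and multiply by 100. Expect roughly a quarter of the hemisphere.

The evidence is slim and laboratories disagree, so test this yourselves by examining posterior sections, which your Doppler reading says little about. Hippocampal or thalamic infarcts should send you back to coating length and carotid patency.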